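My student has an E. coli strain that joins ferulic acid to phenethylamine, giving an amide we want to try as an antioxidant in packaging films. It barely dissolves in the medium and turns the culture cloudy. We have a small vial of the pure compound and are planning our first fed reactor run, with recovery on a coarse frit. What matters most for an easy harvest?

Let the amide supersaturate and precipitate unaided, then filter the broth fresh through a 16–40 µm frit. Resist seeding from your vial. With the related feruloyltyramine, seeds remove the concentration spike but worsen filtration, while the temporary respiration drop still occurs and the titer is no higher. Evidence is sparse, and some related amides clog regardless or suppress respiration lastingly, so test yours and watch the off-gas CO2. Consider seeds only if unseeded runs fail, and then compare filtration time and recovery with an unseeded control.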